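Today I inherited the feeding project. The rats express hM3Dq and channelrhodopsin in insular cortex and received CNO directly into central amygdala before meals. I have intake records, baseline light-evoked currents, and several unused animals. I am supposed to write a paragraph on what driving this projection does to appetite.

I can't write "driving" yet, because hM3Dq on terminals can reduce transmission, perhaps by a third at rat ventromedial prefrontal synapses in basolateral amygdala. Evidence is slight and inconsistent across labs, so I'll check ours.

In slices without insular somata, I'll record light-evoked EPSCs for five stable minutes, add 10 μM CNO, and average the last five minutes. I'll test 100 × (CNO − baseline)/baseline two-sided and add channelrhodopsin-only controls. Only an increase supports "driving." A decrease could reverse our appetite interpretation.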